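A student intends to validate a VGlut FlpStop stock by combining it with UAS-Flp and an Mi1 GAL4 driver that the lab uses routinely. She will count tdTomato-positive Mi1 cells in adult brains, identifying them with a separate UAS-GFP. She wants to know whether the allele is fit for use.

**What should she expect?**
She should expect green cells with no red. This allele stays dark in Mi1 despite GAL4 and Flp, although it labels many other neurons.

**Would that show that inversion failed?**
No. Failed inversion and silencing of the reporter with its host gene are both unproven possibilities, and they look alike.

**How should she judge the stock?**
She should cross it to nSyb-GAL4 with UAS-Flp and stain 5–7 days after eclosion. If nothing labels, she should check the cassette by PCR. If neurons are red, she should keep it and pilot each intended cell type.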